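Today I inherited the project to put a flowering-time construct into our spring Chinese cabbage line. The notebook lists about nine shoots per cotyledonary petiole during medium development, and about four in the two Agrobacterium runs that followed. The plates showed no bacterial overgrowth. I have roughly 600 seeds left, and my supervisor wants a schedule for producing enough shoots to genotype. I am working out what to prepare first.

Losing about half the shoots is an ordinary cost of infection, so repeating the same run would just use up seed. My first job is the sowing medium, because the useful moment to intervene comes before I cut anything.

I will raise the donors on 50 µM tenoxicam, which damps plant defences, and keep all subsequent plates free of it. My instinct would be to dose the explants while the bacteria are present or while shoots form, but neither timing is likely to help. Early treatment might turn four shoots into five or six. That is only a partial recovery, and it need not mean more independent events. Since the evidence is slim, half my seed will get solvent alone.

The hormone recipe also predates inoculation, and infected petioles tend to want more NAA. Within each seedling group, I will compare the notebook's concentration with three higher ones on dipped explants, leaving cytokinin unchanged. A few undipped plates will give me a baseline. After 25–30 days, shoots divided by explants will decide the production recipe.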